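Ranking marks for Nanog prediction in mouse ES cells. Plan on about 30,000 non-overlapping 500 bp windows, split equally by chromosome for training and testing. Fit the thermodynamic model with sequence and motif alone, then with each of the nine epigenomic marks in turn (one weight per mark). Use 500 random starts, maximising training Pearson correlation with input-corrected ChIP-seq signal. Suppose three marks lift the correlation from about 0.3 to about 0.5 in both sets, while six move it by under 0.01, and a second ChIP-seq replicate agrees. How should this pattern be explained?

The three marks carry information about Nanog occupancy that sequence and motif alone do not supply, while the other six add essentially nothing in this model. A rise in correlation from 0.3 to 0.5 takes the variance explained from about 9% to about 25%, which is a substantial gain.

Each mark does bring an extra free parameter, so could the gain simply reflect a more flexible fit? That would require one weight to absorb a large amount of noise across about 15,000 training windows. An uninformative parameter should explain roughly one part in 15,000 of the remaining variance. Even allowing generously for correlation between nearby windows, that is orders of magnitude short of 16 percentage points. Fitted noise would also fail to carry over to the test chromosomes, where the improvement is just as large. The six unhelpful marks make the same point, since each gets the same extra weight and moves the correlation by under 0.01. The 500 starts only help find the training optimum and never see the test data. Agreement with the second replicate shows that the pattern is not peculiar to the noise in one ChIP sample.

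In terms of the model, windows with similar motif content differ in Nanog signal, and these three marks track the chromatin state that goes with that difference. The fitted weights show whether each is associated with stronger or weaker binding. This is a predictive relationship, which holds whether the mark precedes binding or follows it.

Rank the three together as the informative group, listing their test correlations and the direction of their weights, and record the other six as giving no useful improvement over sequence alone.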